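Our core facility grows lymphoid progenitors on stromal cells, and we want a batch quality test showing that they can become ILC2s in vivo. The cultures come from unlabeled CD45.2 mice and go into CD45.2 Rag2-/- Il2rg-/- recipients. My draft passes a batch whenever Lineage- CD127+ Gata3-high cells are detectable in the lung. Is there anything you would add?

Rag2-/- Il2rg-/- lungs can hold a few Lineage- CD127+ Gata3-high cells without any transfer, so your rule could pass a dead batch. This is not seen everywhere, so establish your facility's baseline using uninjected mice with matching conditioning in every run.

Those resident cells express neither ST2 nor CD25. With no allele separating graft from host, make both markers mandatory. Uninjected controls should give almost no double-positive events, whereas wild-type marrow recipients should give plenty. Approve a batch only when its double-positive count per lung is convincingly above baseline.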